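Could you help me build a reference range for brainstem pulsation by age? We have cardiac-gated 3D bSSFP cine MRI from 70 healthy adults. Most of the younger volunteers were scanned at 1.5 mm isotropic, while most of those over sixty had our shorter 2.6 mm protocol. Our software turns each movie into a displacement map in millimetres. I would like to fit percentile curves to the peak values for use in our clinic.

Fit the curves using only the 1.5 mm scans, and rescan older volunteers at that resolution. Software such as phase-based optical flow infers movement from intensity changes, and voxels above about 1.8 mm can inflate its estimates, even with matrix size and physical smoothing matched. Your shorter protocol could therefore masquerade as ageing. Brightness fluctuations in mixed tissue and fluid voxels are the suspected cause.

The evidence is qualitative and supplies no correction factor. Before admitting any 2.6 mm data, scan volunteers with both protocols and check that the differences fall within scan-rescan variability.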